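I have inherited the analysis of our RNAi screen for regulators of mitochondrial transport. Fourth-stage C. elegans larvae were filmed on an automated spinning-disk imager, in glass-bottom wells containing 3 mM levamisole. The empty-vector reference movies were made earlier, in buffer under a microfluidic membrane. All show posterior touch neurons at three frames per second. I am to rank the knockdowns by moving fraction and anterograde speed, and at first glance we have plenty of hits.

In these neurons, 3 mM levamisole roughly doubles the fraction of mitochondria that move, while lowering anterograde speed by about a quarter. Against our reference, a knockdown that does nothing could therefore score as a hit twice, in opposite directions. No single correction factor would repair both rankings.

What I need most is a new empty-vector reference, filmed in wells at the screen's dose and exposure time. I must not pool it with the old one. I also need to learn what our own preparation does.

1. I will film stage-matched controls with the membrane alone, levamisole alone, and both, keeping membrane pressure constant. If the combined group resembles the drug-only group, the drug is responsible. I expect that, because the increase persists under compression. If it resembles the membrane-only group, I will investigate the mounting.

2. I will use one imager, axonal region, and movie length. Moving will mean covering at least 0.6 μm over five frames. In every group, stationary jitter must stay below that, and the small, faint movers must be equally visible.

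3. For each worm, I will divide movers by total mitochondria. Flux per hour per 100 μm is 100 × movers / (hours × micrometers observed). I will report fraction, flux, and speed separately, splitting the last two by direction.

4. I will start with about 15 worms per group and compare fractions by analysis of variance with corrected pairwise tests. Flux is noisier, so pilot variance will set its sample size.

5. I will retest surviving hits without the drug, especially before claiming anything about baseline motility or turnover.

The evidence for those effect sizes covers only one neuron type, stage, and dose, and the mechanism is unknown, so our calibration takes priority. Even mechanically restrained worms may differ from crawling ones.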